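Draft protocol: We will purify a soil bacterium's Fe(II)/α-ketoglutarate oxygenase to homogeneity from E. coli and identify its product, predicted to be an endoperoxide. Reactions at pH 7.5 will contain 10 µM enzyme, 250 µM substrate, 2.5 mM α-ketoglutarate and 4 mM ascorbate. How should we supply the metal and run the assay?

Comments: Host enzymes would be the usual concern, but a homogeneous preparation deals with them. More important is that a labile product must survive its surroundings, since routine conditions can convert such molecules into plausible impostors. Mild acidity in plant extracts, for instance, turns arogenate into phenylalanine, which is then counted as native.

Here the converting agent would be a customary iron supplement. With one fungal enzyme it yields an isomer of unchanged mass, probably because free Fe(II) splits the peroxide. Your enzyme could be misassigned likewise, so test for this.

1. Keep chelators out of the purification.
2. Run the main reaction on copurified iron alone.
3. Add 100 µM FeSO₄ only to a companion reaction.
4. Quench without acid, and distrust any peak that displaces another of equal mass in the companion.
5. If the main reaction is inactive, titrate iron up to about one equivalent per enzyme.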